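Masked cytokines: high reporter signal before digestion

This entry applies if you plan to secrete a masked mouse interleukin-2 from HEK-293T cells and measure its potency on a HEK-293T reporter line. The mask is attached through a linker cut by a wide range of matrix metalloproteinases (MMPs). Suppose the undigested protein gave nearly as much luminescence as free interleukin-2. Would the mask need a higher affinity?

Likely cause: The cells may be removing the mask, in which case tighter binding is the wrong target. HEK-293T's own MMPs can almost fully activate masked membrane glycoproteins with such linkers. Findings vary among laboratories, and a soluble cytokine needs its own check.

Diagnosis: Assay equal amounts of your undigested protein, free cytokine and a version with a length-matched 3C protease linker, alongside mock medium. Calculate leak as (undigested − mock)/(unmasked − mock). Confirm that digestion gives full activity, because dead protein also looks masked. Blot undigested and digested samples for a tag on the mask and for the cytokine itself. Tag loss and a smaller band mean cutting during production, while intact but active protein points to the reporter cells.

Action: Keep your cells if leak is acceptable, and improve the mask if the 3C version leaks too. If only the MMP version leaks, titrate marimastat during production and readout, removing it before deliberate digestion. Expect some activity to survive. If that is too much, switch both producer and reporter to cells with MMP-2, -11, -15, -16 and -17 knocked out.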